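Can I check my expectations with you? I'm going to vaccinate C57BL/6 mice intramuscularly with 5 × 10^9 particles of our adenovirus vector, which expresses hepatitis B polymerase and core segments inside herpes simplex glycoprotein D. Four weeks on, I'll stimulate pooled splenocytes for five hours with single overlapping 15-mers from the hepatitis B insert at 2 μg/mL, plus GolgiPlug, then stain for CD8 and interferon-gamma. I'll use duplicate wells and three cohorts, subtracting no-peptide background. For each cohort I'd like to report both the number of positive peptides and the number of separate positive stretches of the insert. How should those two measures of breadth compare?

Peptide scanning relies on 15-mers being trimmed to the roughly 8 to 10 residues that class I molecules present. That works adequately in mouse splenocyte cultures at your dose and timing, although weak epitopes can be missed. Because the peptides overlap, one epitope will often appear in two neighbours, and your inbred mice, with only H-2Kb and H-2Db, should focus on a limited set.

Nonspecific stimulation or vector-specific T cells could add false positives, but they would have to lift particular wells clearly above background. Short synthetic peptides rarely induce CD8 interferon-gamma nonspecifically in five hours. Your peptides contain only hepatitis B sequence, so cells primed against adenovirus or glycoprotein D would need a chance cross-reaction. Neither effect is likely to change the comparison.

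You should expect more positive peptides than separate stretches in each cohort. With a usual offset of four or five residues, a rough estimate is one and a half to two peptides per stretch, and the counts would be equal only if no positives were adjacent. Report both, treating stretches as the closer, somewhat conservative estimate of epitope number, since one stretch can contain several epitopes. Both describe the pooled cohort, so individual mice may respond more narrowly.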